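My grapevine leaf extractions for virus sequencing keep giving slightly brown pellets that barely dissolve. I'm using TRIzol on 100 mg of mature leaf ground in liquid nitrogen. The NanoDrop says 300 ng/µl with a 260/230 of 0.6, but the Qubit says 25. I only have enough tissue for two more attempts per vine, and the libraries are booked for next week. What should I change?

Switch from TRIzol to a CTAB extraction. Brown, stubborn pellets point to oxidised polyphenols and polysaccharides, which TRIzol handles poorly. Trust the Qubit, since contaminants inflate the NanoDrop reading.

Use 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8 and 25 mM EDTA, with 2% beta-mercaptoethanol added fresh. Add 1 ml at 65°C to 50 to 100 mg of still-frozen powder and incubate for 10 minutes. Extract twice with chloroform:isoamyl alcohol (24:1), then precipitate with 2 M final LiCl overnight at 4°C. Spin cold for 30 minutes, wash with 70% ethanol, dry briefly, dissolve in 30 µl and treat with DNase.

The Spectrum Plant Total RNA kit is a good, quicker alternative. For small RNA libraries, replace LiCl with a cleanup that retains short RNAs.

Practise on spare grapevine leaves first, aiming for a colourless pellet, a 260/230 above 1.8 and rough agreement between instruments. Check integrity too. If your samples include petioles or midribs, use them, as they are richer in phloem-limited viruses.

Keep your existing extracts as a fallback, since a column cleanup may recover enough for a low-input library. Ask the facility today what minimum they accept.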